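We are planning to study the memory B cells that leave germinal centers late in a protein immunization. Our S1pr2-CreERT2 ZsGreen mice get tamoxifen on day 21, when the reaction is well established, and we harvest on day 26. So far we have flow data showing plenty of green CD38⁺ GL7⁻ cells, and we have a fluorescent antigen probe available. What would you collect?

I would collect green memory cells that have divided many times. Even on day 21, this driver tags activated cells that skip the germinal center, and they could make up half your gate. Your probe may enrich them, while a switched-only gate would sacrifice half or more of the cells you want.

Cross in Vav-tTA and Col1a1-tetO-H2B-mCherry. On day 18, give 2 mg doxycycline intraperitoneally, followed by six days of water containing 1 g/L doxycycline and 5% sucrose. The red signal will then halve at every division. Keep your tamoxifen and harvest dates.

From live B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ singlets, take the mCherry-low cells regardless of isotype or probe binding. Place the cutoff between the same animal's follicular and germinal center cells. Describe the product as mostly germinal center-derived, because extrafollicular division dims cells too.

Experience with this varies among groups, so run a pilot. Look for almost uniformly dim germinal centers, hardly any switching in bright memory, and higher CD80 and PD-L2 on dim memory.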